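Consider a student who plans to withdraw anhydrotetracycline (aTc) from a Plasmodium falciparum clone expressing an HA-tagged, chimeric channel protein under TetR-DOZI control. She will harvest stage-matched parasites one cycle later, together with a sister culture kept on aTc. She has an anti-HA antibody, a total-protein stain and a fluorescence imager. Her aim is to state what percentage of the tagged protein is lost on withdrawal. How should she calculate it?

The quantity sought is a change in protein abundance within one clone, so the sister culture on aTc is the correct reference. The unmodified parent becomes necessary when one asks whether function is normal, because such a clone can have impaired transport even on aTc, and a defect common to both arms goes unseen. The student makes no claim about function. Her percentage is defined by the amount present on aTc, whatever that amount may be.

She should load equal parasite numbers from both cultures on one gel, along with a dilution series of the +aTc sample to confirm that the signals lie in the linear range. She then subtracts background from each HA band and divides by the total-protein signal in its lane. The percentage lost is 100 × (1 − normalized signal without aTc ÷ normalized signal with aTc). A band too faint to quantify gives only a lower bound on the loss. She should repeat this with independent cultures and report the mean and spread from the two-arm comparison.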